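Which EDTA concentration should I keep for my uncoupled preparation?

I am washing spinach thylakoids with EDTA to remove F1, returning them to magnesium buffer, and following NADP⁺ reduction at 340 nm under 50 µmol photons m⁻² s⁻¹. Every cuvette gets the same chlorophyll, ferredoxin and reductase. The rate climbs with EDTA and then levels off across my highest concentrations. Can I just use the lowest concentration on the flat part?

Yes, that is a sound choice for your material.

A plateau like this can mislead when the membranes come from cyanobacteria. Those organisms collect much of their light with phycobilisomes, which EDTA removes along with F1. In dim light, the lost absorption cancels much of the benefit of uncoupling, so purified phycobilisomes have to be added back before doses are compared.

Your thylakoids come from spinach, which has no phycobilisomes. Its antennae are chlorophyll-binding proteins embedded in the membrane, and an EDTA wash leaves them there. You have no antennae to replace, and comparing rates per unit chlorophyll is appropriate.

Subtract the dark slope from each A340 trace, normalize to chlorophyll, and take the lowest concentration that reliably reaches the plateau. As a routine check, assay untreated membranes with 2 mM ADP in phosphate-containing buffer, with and without 5 µM FCCP. If your washed membranes approach the FCCP rate, go ahead with that dose. If they fall well short, look for incomplete F1 removal or damage during handling.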